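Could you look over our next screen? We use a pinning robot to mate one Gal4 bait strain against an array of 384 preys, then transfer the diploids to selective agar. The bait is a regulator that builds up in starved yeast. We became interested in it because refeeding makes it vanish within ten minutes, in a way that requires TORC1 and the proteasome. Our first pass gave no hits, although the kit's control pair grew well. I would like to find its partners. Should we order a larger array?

A blank array can arise when the agar feeds the cells and feeding destroys the bait. Every position then fails together, while the kit's stable proteins work. A larger array would share that problem.

Repin your existing diploids onto agar that inhibits the proteasome. Cool each liter to about 55°C, then add 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS. That gives 75 µM drug, 0.5% DMSO and 0.003% SDS, which is needed for uptake. Don't start with rapamycin, because doses that protect the bait can stop growth, and gentler ones may leave it unprotected.

Use separate histidine and adenine selections, a growth control and matching DMSO/SDS plates. Include your bait with an empty prey vector, since a stabilized bait might activate reporters alone. After three days at 30°C, pick positions that outgrow that control only under selection.

This recipe has little validation, so pilot one plate and immunoblot for increased bait. Confirm hits with purified proteins, because the drug stabilizes much else.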